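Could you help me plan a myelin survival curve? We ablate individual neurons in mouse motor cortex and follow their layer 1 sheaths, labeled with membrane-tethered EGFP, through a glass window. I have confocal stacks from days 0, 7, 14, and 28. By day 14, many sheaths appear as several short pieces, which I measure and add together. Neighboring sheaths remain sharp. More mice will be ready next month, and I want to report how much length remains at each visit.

Image the new mice with two-photon excitation, starting at day 0. Your pieces may still be attached by membrane too dim for the confocal, so adding them probably exaggerates loss. Sharp neighbors offer no reassurance, because only affected sheaths develop this thinning.

1. Tune to 920 nm and take 1.5 µm steps with a 20×, 1.0 NA water objective.
2. Establish power, averaging, and threshold beforehand on sheaths that have lost their axons, making sure faint strands exceed background.
3. Follow sheaths running parallel to the pia, and overlay their original traces at each visit.
4. Include dim strands in the length. Examine suspected breaks plane by plane at high contrast, removing only shortened ends and blank gaps above the conventional cutoff of about 1.5 µm.
5. Plot 100 × current length / day 0 length.

Label your present curve a likely lower bound. The bias has not been quantified, and two-photon stacks may also miss membrane. To estimate your own bias, use both modes in one session and see whether confocal lengths fall short only in degenerating sheaths.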